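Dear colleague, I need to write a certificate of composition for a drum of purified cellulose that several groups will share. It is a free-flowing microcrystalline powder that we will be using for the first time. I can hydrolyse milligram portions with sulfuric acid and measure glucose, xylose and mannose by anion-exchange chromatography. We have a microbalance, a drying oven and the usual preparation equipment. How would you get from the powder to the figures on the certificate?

Most people would swell it in acid for an hour, autoclave it, and express each sugar as a share of the total. Those shares add up to 100% however much powder remains in the tube. An hour is enough for Avicel PH-101, but it leaves Emcocel HD90 partly undissolved and its glucan underestimated. The evidence is thin, covering one batch, so find out how your drum behaves.

Start by drying your powder and some Avicel, and weigh three portions of each, about 5 mg apiece. Wet every portion completely with 50 µL of 72% sulfuric acid. Mix occasionally during an hour at room temperature, then carefully dilute with 1.45 mL of water. Autoclave at 121 °C for an hour, spin the tubes, note any pellet, and analyse the liquid.

Next comes the most important part, which is accounting for what you weighed. Multiply the glucose and mannose masses by 0.90 and the xylose mass by 0.88. Together they should nearly equal the dry mass. Don't read much into a small gap, as replicates can spread by several per cent. For a larger one, eliminate moisture, lignin, extractives and sugar breakdown before concluding that cellulose stayed solid.

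Should the powder resist, ball-mill a fresh sample and extend the room-temperature swell to four hours, leaving everything else the same. Use the two changes together, since we don't know what either does alone. They recover considerably more of Emcocel's glucose, but roughly 6–7% of its mass still goes unexplained. In your own comparison, more glucose shows the short treatment was inadequate, whereas less xylose or mannose points to degradation.

Certify the one-hour figures if the tubes have no pellet and recovery equals Avicel's within scatter. If not, certify the milled, four-hour figures provided they gain glucose without sacrificing the other sugars, and print the unrecovered fraction on the certificate.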